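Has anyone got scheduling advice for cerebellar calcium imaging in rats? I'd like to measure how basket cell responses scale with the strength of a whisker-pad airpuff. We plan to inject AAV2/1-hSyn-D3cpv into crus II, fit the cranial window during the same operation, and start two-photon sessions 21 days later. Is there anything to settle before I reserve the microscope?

Find out whether the cells last that long. In young mice, interneurons near this vector's injection site can be imaged from days 3–4 to about day 6. Blebbed axons and cell death follow, although that rests on visual inspection. Rats may or may not behave alike.

Inject two or three rats at your intended dose and two or three at a tenth of it. Starting on day 3, take structural stacks every 2–3 days until three days beyond your planned finish. Look for vanished cells and beaded baskets around Purkinje somata, because brightness won't tell you about health.

If the full dose does no harm, wait your 21 days. If only the dilution stays healthy and is bright enough, use that. Failing both, image early and, with your vet's agreement, pilot the mouse protocol: 15% D-mannitol in PBS, 30 mL/kg intraperitoneally, 15 minutes before the virus, with the window fitted 24 hours later.

Is that certain to work? No. In mice it buys time until about day 12 without preventing damage, and rats might gain less. Run the pilot first, and book your last session 2–3 days before any damage appears.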